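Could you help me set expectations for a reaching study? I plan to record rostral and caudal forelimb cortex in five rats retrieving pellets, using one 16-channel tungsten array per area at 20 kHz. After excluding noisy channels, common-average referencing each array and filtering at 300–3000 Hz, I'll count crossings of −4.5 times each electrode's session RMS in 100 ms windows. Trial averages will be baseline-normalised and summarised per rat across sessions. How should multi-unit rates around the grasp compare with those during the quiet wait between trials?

Let's follow a layer 5 neuron beside one of our wires. During the quiet wait, it fires at a modest background rate. As the rat prepares and launches a reach, its input changes, and it may burst during the advance, grasp or withdrawal. Some neighbours fall silent, but our electrode pools several cells, and recruitment usually outweighs suppression. We are recording each cell while it does the job of interest.

Could our unsorted crossings be something other than spikes? To create a false peak, they would have to be time-locked to the grasp and add several events per second or more. Gaussian noise at 4.5 times RMS gives roughly 0.1 crossings per second, against perhaps tens of real spikes. Muscle activity and knocks against the slit are better candidates because they do follow behaviour. However, they reach neighbouring wires almost equally, so common-average referencing removes much of them, and filtering removes slow movement transients. A few will survive, especially during chewing, but they are unlikely to dominate. We can check that grasp-time events look like spikes and don't coincide across the whole array.

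We might also wonder whether the neuron's own bursts raise the threshold and hide the response. Because we use the whole session's RMS, it faces the same threshold during waiting and grasping. Overlapping spikes may be undercounted, which would trim the peak without reversing it.

So we should expect higher multi-unit rates around the grasp in both areas, rising a few hundred milliseconds beforehand, peaking around reach and grasp, and subsiding afterwards. As a rough guide, responsive channels might reach 1.5 to 3 times baseline, with smaller changes in each rat's average because some channels will be flat or suppressed. The rostral area may lead slightly, although 100 ms windows may not resolve that. The planned analysis suits this population-level comparison.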